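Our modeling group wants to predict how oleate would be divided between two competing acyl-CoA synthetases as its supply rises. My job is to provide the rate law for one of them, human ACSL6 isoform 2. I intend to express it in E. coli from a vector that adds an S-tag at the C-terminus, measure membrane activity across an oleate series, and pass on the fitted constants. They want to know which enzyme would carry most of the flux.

Rates from a tagged enzyme describe the fusion, and for this isoform the choice of fusion matters. In E. coli membranes at 5 μM oleate, the C-terminally S-tagged form is roughly ten times slower per enzyme than the N-terminally hexahistidine-tagged form. An error that large could make the model assign most of the flux to the wrong enzyme.

I cannot repair that with a scaling factor. Whether Km, Vmax or both shift is unsettled, and the prediction depends on the whole curve. Results also vary between labs, so I have to test my own constructs.

First, I will switch to an N-terminal hexahistidine tag and place a stop codon right after the final native residue. I will keep the whole protein, because trimming about 40 residues from the N-terminus alters its kinetics. That construct is the best starting point, but it is not guaranteed to behave natively.

Next, I will build untagged and C-terminal hexahistidine versions in the same vector. Each goes into its own culture, alongside an empty-vector control, and I will make three independent membrane preparations of each.

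I will then measure initial rates at 5 μM and saturating oleate, holding Triton X-100 under 0.1 mM, since around 1 mM cuts activity in half. From each rate I subtract the empty-vector rate, then divide by the ACSL protein detected with a single anti-ACSL antibody. The untagged enzyme must be clearly above background for the comparison to count. A mismatch would reveal a tag effect without explaining it.

Finally, I will run the full oleate series and fit v = Vmax × [S] ÷ (Km + [S]), if the curve is hyperbolic. The modelers will get constants from whichever tagged form matches the untagged enzyme, or from the untagged enzyme itself if neither does.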